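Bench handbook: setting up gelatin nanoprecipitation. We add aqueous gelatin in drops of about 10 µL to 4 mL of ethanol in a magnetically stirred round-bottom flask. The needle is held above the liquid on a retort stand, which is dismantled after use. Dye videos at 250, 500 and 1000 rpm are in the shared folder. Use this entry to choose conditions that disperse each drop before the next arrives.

1. Clamp the needle and record its height above the liquid. Falling a few centimetres can shorten mixing roughly five- to eightfold, against three- to fivefold for doubling speed.
2. Test 0, 2 and 3.5 cm at all three speeds, because weak stirring can erase the benefit.
3. Film four dye additions per combination and time 95% of the approach to uniform colour. Those ratios come from one geometry, so trust only differences exceeding your own scatter.
4. Check size, polydispersity and yield before fixing both settings, since faster mixing can cost product.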